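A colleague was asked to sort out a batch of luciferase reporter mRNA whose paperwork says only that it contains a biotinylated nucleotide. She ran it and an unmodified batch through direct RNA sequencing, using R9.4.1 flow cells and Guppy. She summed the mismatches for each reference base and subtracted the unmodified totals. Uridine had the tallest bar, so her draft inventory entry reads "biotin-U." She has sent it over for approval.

Hold the entry until the comparison has been redone site by site. Guppy miscalls U more than any other base on these pores, and biotin on cytidine can also put the largest overall increase at U. Her chart fits either label, and subtracting totals cannot separate them.

She should add independent unmodified preparations and use their scatter to choose a noise threshold and coverage floor. At each position, she should calculate mismatches / (matches + mismatches) and subtract that position's control average. After sorting the differences, she should tally the reference bases in the top and bottom 5%. The likely carrier is the base overrepresented at the top compared with both the bottom and the full mRNA. It should stay ahead at other cutoffs and show no enrichment between controls.

Extra indels and longer dwell in five-base windows centered on that base would strengthen the case. This procedure has had little validation, so she should try it on a known biotin-C transcript and record her assignment as provisional.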